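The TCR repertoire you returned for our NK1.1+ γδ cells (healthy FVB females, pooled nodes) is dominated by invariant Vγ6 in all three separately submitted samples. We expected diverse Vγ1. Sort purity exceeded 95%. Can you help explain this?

Most likely the sequencing is right, and NK1.1 selects a different population in FVB. In B6 it favours CD27+ IFNγ-biased cells, including Vγ1, but in FVB it favours CD27-negative IL-17-biased cells, including invariant Vγ6. High purity only confirms that you captured your gate.

- The link to Vγ6 is less certain in nodes than in lung, so test it by staining fresh nodes, ideally beside B6, with an NK1.1 FMO. Vγ6 cells should be CD3-bright, CD44-high and negative for CD27, Vγ1 and Vγ4, and make IL-17A after PMA/ionomycin.
- If the cells stain as Vγ1 instead, we should review primer coverage, gene nomenclature and negative controls for bias or carryover. Identical Vγ6 junctions across samples are normal and don't by themselves imply contamination.

To recover diverse Vγ1 cells, sort Vγ1+ CD27+ γδ cells directly, regardless of NK1.1, and confirm IFNγ on an aliquot before resubmitting.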